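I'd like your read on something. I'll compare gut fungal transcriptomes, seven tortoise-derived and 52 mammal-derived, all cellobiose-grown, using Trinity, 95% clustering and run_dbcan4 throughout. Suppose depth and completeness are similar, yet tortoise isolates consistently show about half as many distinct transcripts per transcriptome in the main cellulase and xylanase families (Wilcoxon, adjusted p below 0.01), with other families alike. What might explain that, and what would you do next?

I'll follow a gene through to its count. First it must be transcribed, so anything silent on cellobiose is left behind. Cellobiose generally supports broad expression of these enzymes in anaerobic gut fungi, but tortoise isolates could depend more on polymer induction. They would need to keep about half their repertoire below detection, which seems possible but less likely than having fewer genes.

Next, Trinity can split genes into fragments or isoforms, clustering merges close paralogues, and dbCAN can miss divergent sequences. With similar depth and completeness, and other families alike, I struggle to get a selective twofold loss from that, especially as domain profiles tolerate considerable divergence.

Finally, the seven isolates may be close relatives. That leaves the difference intact but limits how confidently I can attribute it to the host.

My read is that the tortoise fungi really express a narrower repertoire, probably because their lineages acquired or duplicated fewer of these genes, many of which came from bacteria by horizontal transfer. Gene loss is the alternative. I'd build family trees with bacterial homologues to separate those histories, sequence representative genomes to confirm absence, and compare expression, growth and secreted activity on cellulose and xylan, since fewer transcripts need not mean weaker degradation.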